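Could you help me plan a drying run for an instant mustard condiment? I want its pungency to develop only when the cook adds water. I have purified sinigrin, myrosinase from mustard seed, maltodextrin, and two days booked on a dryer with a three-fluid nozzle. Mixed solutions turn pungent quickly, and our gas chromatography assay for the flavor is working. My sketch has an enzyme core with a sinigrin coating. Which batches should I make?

Make your first batch the opposite way round, with sinigrin in the inner feed and myrosinase in the outer. An enzyme core sounds protective, but it keeps the enzyme wet longest, just where small sinigrin molecules can diffuse to it. Flavor generated then can escape with the exhaust. Enzyme fed outside should instead become immobilized early in the crust.

On day one, dry that version, your sketched version, and each ingredient alone. Begin with 3% maltodextrin and 2.5 mL/min for each feed, an inlet at 120 °C, and an outlet at most 50 °C. Seal everything against humidity.

On day two, blend the single-ingredient powders to the same loadings as your benchmark. Rehydrate all three preparations in closed vials and assay once conversion levels off. Add fresh myrosinase to weak samples. If that fails to help, suspect substrate lost beforehand.

I am borrowing from garlic alliinase, where an enzyme core costs a fifth or more of the product, probably by this mechanism. Myrosinase could be more vulnerable at the surface, so keep whichever version comes closest to the benchmark.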